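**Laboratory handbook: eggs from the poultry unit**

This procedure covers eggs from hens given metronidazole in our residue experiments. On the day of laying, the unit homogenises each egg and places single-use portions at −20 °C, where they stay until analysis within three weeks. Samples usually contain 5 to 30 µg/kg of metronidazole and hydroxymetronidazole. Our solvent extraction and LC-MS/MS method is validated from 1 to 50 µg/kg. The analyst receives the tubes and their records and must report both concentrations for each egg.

These residues become difficult to measure when egg spends weeks in a refrigerator. After a month at 4 °C, less than half of either may remain, and the method must be chosen for that lower level. The unit's samples are frozen on the day of laying and used within the month for which both compounds are stable at −20 °C. The ordinary procedure therefore applies.

1. **Match each tube to its record.** Copy the hen number, laying date and storage details to the worksheet so that every result is traceable.

2. **Thaw one portion per egg just before extraction, and mix it well.** Mixing makes the test portion representative. Leave the spares frozen so that any repeat starts from an unthawed tube.

3. **Add deuterated internal standards and perform the usual solvent extraction.** The standards compensate for extraction losses and matrix effects. Expected levels are at least five times the quantification limit, so extra concentration by solid-phase extraction is unnecessary.

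4. **Calibrate in blank egg at 1, 2, 5, 10, 25 and 50 µg/kg.** These levels bracket the expected results and stay within the validated range.

5. **Include a blank and freshly spiked controls.** They reveal contamination and poor recovery during the run. Repeat the batch if they fail the method's acceptance criteria.

6. **Confirm and quantify each compound.** Check retention time and ion ratios to exclude interfering peaks, then read the concentration from the curve. Dilute and repeat anything above the top standard, because the response there is unvalidated.

7. **Report the values as measured, with storage time and temperature.** They can be taken to represent the eggs as laid. Applying a refrigeration loss factor would overstate them. Report an absent peak as not detected, giving the detection limit in the usual way.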